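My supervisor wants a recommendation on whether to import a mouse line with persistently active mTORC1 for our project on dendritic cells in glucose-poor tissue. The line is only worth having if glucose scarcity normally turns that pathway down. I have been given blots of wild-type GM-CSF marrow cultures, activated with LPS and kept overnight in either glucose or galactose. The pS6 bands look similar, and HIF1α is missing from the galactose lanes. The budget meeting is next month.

A quick recommendation would reject the mice on the grounds that mTORC1 ignores glucose, which these blots cannot show. In galactose, the cells stop producing the nitric oxide that blocks respiration. Their energy supply holds, AMPK remains off, and pS6 persists. Cells that are simply short of glucose can behave very differently.

Nor can I argue for the purchase from the missing HIF1α, since that protein also needs glucose by a route separate from mTORC1.

The decision has to wait for cultures given less glucose and no other sugar. I'll activate normally for 8 hours, wash, and allow about 20 hours in 10, 3, 2, 1 or 0 mM glucose with dialysed serum. I'll run galactose and 20 nM rapamycin beside them, then probe pACC, pS6K, pS6 and HIF1α.

If pACC climbs while pS6K and pS6 sink towards the rapamycin level in viable cells, the import has a rationale. My memo will still note that qualitative culture blots cannot establish what happens in tissue.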